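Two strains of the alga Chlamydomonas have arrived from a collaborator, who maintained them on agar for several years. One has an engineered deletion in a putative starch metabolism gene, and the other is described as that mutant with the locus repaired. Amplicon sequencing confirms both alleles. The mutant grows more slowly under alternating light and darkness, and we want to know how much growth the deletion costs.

Start from what generates the measurement. If effects are roughly additive, then

observed difference = deletion effect + (mutant background effect − control background effect) + noise.

Replication shrinks the noise but leaves the bracket untouched, because every replicate inherits its strain's genome. Amplicon sequencing establishes only that the deletion is there. Meanwhile, colony picking fixes variants, subculture adds more, and slants can be confused. The bracket can therefore create, enlarge or conceal a growth defect, however experienced the supplier. Justifying its removal requires the following steps.

1. Because the bracket belongs to the cultures actually measured, sequence their whole genomes, with the parent if available, and limit further subculture.
2. Because any kind of change could contribute, align all reads to one reference and seek substitutions, indels, large deletions and foreign sequence. Verify the edit's boundaries and note repeats that remain unreadable.
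3. Because cultures can be mixtures, calculate each variant's frequency as supporting reads over total reads at its position, and annotate its coding effect. In a haploid, intermediate frequencies suggest mixed cells.
4. Because shared variants cannot alone generate a difference, compare the strains directly. A true repaired derivative retains essentially all the mutant's near-fixed variants outside the locus. Many variants exclusive to each cast doubt on that descent.
5. If only the edit differs, drop the bracket. The growth difference estimates the deletion's effect, including any effect on nearby genes. A parent shown to match works equally well.
6. If more differs, reconstruct and resequence a pair from one clone, or ask whether independent mutants grow slowly while several intact strains grow normally. A candidate variant present in a normal grower is unlikely to explain the defect alone.

Many variants have no detectable effect, so a mismatch leaves the attribution uncertain rather than false. This argument cannot say how common mismatches are in algae. Until you have checked yours, report the growth difference with the qualification that only the target was verified and other mutations remain possible causes.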